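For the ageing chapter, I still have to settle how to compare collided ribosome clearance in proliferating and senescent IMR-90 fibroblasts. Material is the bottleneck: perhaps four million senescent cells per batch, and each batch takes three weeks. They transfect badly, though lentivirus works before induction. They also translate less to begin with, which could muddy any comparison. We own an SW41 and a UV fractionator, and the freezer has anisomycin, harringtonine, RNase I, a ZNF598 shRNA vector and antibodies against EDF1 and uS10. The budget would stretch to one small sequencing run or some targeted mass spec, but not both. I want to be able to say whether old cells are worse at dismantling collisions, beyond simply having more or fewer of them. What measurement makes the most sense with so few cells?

I'd measure how fast RNase-resistant disomes disappear after an anisomycin pulse, with and without ZNF598 knockdown. Normalising each curve to its starting value separates clearance from abundance.

- Optimise in proliferating cells, starting with 0.5 µM anisomycin for 15 minutes. Adjust doses to give similar starting disome fractions in both states.
- Wash out into 2 µg/mL harringtonine to limit new ribosome loading, and sample at 0, 5 and 15 minutes, plus an untreated control.
- Digest with RNase I at a fixed, titrated enzyme to RNA ratio, then spin on 10 to 35% sucrose in the SW41 at 40,000 rpm for about two hours. Score disomes relative to monosomes plus disomes.
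- Transduce before inducing senescence, and aim for three batches per shRNA condition. At a million cells per gradient, one batch covers one curve, so stagger them now.

Disomes also disappear when elongation resumes, so the ZNF598-dependent part of the decay is your evidence for dismantling. Check baseline run-off with harringtonine alone too.

Pilot that cell number first. If the UV signal is too weak, pellet ribosomes through sucrose cushions and blot EDF1 relative to uS10, a more economical but less direct readout.

I'd spend the money on targeted mass spec of uS10 and eS10 ubiquitination, which helps distinguish poor tagging from poor splitting. One sequencing snapshot wouldn't give you a rate.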